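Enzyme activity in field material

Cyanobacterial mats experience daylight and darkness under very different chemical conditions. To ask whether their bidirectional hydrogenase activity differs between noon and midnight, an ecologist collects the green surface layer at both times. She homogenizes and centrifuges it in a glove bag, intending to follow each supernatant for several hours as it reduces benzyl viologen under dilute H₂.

Two further preparation steps matter here. Still working anoxically, exchange each supernatant into clean buffer on a desalting column, then supplement it with newly dissolved reduced glutathione at 2.5 mM. The glove bag alone may not preserve activity: without these steps, peak rates can be roughly halved and colour development can cease early, obscuring any daily pattern. Compare the fastest half-hour rates per milligram of desalted protein. Because this treatment has not been validated for mats, first assay one homogenate with neither step, with desalting only, and with both.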